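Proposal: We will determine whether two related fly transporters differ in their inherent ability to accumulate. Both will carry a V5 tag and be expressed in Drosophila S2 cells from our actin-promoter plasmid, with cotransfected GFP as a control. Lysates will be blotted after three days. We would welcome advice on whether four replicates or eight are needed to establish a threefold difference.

Review: The number matters less than the fact that every replicate repeats one setting for two unlike subjects. Whichever is further from its preferred conditions will be underrated each time. Enzymatic tagging of accessible DNA offers an example: extra heat improves promoter signal in fixed nuclei and worsens it in unfixed ones, so the standard temperature exaggerates their difference.

Your common setting is the plasmid. If it suits one transporter badly, eight replicates will only make you more confident in blaming the protein, and GFP will look normal throughout. A shared vector can limit related coding sequences so unequally that a large gap disappears in another backbone. The evidence is narrow, so for S2 cells this is a suspicion to test.

I would spend the extra wells on a second vector with a different 5′ untranslated region. Keep tags and start-codon contexts unchanged, and run all four constructs together, using at least two DNA preparations each. Compare the loading-normalized ratio of the transporters between vectors. If it shifts, report vector dependence, and pursue an inherent difference only if the gap survives.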